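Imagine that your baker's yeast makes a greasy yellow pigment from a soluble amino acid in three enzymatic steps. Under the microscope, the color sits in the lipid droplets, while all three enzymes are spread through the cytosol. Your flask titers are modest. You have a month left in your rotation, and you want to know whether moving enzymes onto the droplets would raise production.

The tempting move is to anchor the whole pathway for channeling, but anchored proteins seem to compete for room, so three can give far less pigment than one. Make single fusions first. Start with the enzyme whose substrate is most hydrophobic, usually the last, and try it pointing inward and pointing toward the cytosol. Next try the first enzyme, pointing toward the cytosol. Pair up only those that help. Sharing the surface costs yield in some labs and not in others, so measure every pairing against your best single fusion.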